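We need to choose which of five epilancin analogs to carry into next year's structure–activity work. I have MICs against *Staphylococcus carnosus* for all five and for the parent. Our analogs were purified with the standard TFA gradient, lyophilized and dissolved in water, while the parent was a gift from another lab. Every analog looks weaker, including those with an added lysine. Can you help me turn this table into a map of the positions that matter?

Each MIC in your table comes from a peptide together with whatever counterions its preparation left behind. Your analogs retained trifluoroacetate from the column, which can depress an epilancin's apparent potency at concentrations harmless to bacteria. Extra lysines can retain more, and the parent may be a different salt altogether. A map drawn now could therefore confuse preparation with structure. No established correction factor can rescue the table, and adjusting for salt weight is insufficient.

First put all six peptides, including the parent, through identical treatment. Dissolve each in 2 mM HCl, using a volume in mL equal to µmol of peptide times its number of basic groups, which gives two equivalents. Flash-freeze and lyophilize to dryness, for a minimum of three rounds. Afterward, prepare stocks in sterile water and measure their concentrations.

Verify integrity by mass spectrometry and counterion removal by ion chromatography, then repeat the MICs together in replicate. Build your map from the new analog-to-parent ratios, marking positions where changes reproducibly exceed twofold, and choose your analogs from that ranking.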